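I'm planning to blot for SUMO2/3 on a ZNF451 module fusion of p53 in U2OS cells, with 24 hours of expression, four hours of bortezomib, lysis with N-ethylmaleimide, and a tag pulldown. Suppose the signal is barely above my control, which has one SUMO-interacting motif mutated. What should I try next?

Best answer: Look for an addition that builds up competitors, since these can crowd out the process you meant to help. A second substrate can slow drug export through the transporter OCT1, possibly by accumulating inside and occupying it. Your proteasome inhibitor may similarly let other proteins monopolise SUMO2/3, making a good fusion look feeble.

Try removing the inhibitor, and don't substitute MG132, which can itself reduce this module's effect, probably by shrinking the free SUMO2/3 pool. Not every lab sees that, and extending it to bortezomib is a guess, so compare SUMO2/3 per tag with and without drug. Also mutate both motifs in your control, because a single mutant can stay active and narrow the gap.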